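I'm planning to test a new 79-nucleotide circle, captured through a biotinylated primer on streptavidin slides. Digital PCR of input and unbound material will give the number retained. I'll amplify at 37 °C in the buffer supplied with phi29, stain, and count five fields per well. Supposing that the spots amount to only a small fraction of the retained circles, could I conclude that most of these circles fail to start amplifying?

Poor capture would be the usual suspect, but you are already dividing by the number of circles retained. I would look instead at the assumption that every polymer made on a surface becomes one visible point. A chain that lies spread out distributes its label over many pixels, and it can fall below the detection threshold even though it grew perfectly well.

In plain phi29 buffer on these slides, the products are faint and irregular, probably because the DNA adheres as it emerges. Some have several peaks and are counted more than once, while many are missed. A shortfall therefore wouldn't establish failed initiation, and you might redesign a sound probe.

To make the test informative, amplify with 15% PEG 4000, using 15 µl of a 50% stock per 50 µl reaction, sealed and humidified for two hours at 37 °C. This gives close to one bright, round spot for each captured circle, which compaction oligonucleotides come nowhere near. Scale your mean field count to the well area, and investigate initiation only if the total stays well below the retained number with PEG present.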